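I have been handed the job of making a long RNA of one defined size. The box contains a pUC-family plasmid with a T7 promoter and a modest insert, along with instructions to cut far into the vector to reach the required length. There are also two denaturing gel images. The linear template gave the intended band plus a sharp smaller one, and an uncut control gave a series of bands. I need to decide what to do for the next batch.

Patterns like these arise when some polymerases stop at a fixed site and the rest continue. On linear DNA, that gives two products. On a circle, the survivors meet the site again, giving lengths d + kP, where d is the distance to the stop, P is the plasmid length and k counts completed laps.

My first suspect is the pUC origin, which can stop about half of T7 polymerases without being labeled a terminator. If so, redigesting or amplifying the same region will get me nowhere. I need the origin out of the transcript.

First I'll follow the map in the direction of transcription and see whether the small band ends within the origin. The distance to its near edge is my ceiling, even if software finds no terminator.

If the target fits below that ceiling, a cut or reverse primer will do. More likely it won't, and I'll have to clone at least the missing length between promoter and origin, then end the template before the origin. I could also amplify unrelated, origin-free DNA with the promoter on my forward primer. Either way, I must count the T7 promoters and find only one.

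Next comes a small reaction, DNase and a denaturing gel, because my new DNA might stop the enzyme too.

The exact site isn't established, and I can't assume that every orientation or buffer behaves alike. I can test the old construct: an insertion before the stop should enlarge the short RNA by that amount, while a later cut should leave it alone.

Brightness undercounts short molecules, so I'll divide intensities by lengths to get S (short) and F (full), then calculate the termination fraction p = S/(S + F). Each rung from the circle should hold about 1 − p times the molecules of the preceding one.

If rebuilding is ruled out, I'll gel-purify the full-length band and scale up to cover the loss.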